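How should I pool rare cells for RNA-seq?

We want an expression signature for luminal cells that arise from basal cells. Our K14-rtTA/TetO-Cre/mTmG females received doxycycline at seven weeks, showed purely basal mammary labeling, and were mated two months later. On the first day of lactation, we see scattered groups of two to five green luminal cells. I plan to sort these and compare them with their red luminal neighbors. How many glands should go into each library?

Sorting on GFP assumes that green means basal ancestry, but this driver can label luminal cells during pregnancy without doxycycline, however clean the virgins looked. Your signature would probably describe ordinary luminal cells marked by leak.

Before pooling anything, collect never-induced females carrying all three transgenes, matched for parity and lactation day. Evidence for the leak is limited, so you need your colony's own rate. Count luminal clones per epithelial area in each mouse and subtract the never-induced mean from the induced mean. Consider sequencing only if a clear excess remains and you can confirm its basal origin.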